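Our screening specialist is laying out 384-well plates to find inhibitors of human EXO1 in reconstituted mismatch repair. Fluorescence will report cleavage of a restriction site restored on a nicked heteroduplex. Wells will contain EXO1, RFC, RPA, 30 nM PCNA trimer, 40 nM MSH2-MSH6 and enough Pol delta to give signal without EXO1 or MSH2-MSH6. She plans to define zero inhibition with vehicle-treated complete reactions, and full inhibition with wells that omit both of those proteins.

Her full-inhibition wells may not resemble a well in which EXO1 is blocked, since that well still contains MSH2-MSH6. In the budding yeast system, Msh2-Msh6 just above the PCNA concentration removes almost all the product Pol delta makes by strand displacement, and Exo1 restores product. If the human proteins do this too, her floor will be too high, narrowing the assay window and making good inhibitors read above 100 percent.

She can settle this on a pilot plate without EXO1. It should hold the polymerase mix alone, the mix with MSH2-MSH6, and the mix with MSH2-MSH6 and clearly more PCNA, such as 150 nM. High, low and then recovered signal would confirm suppression. She should also run samples on a gel, where a flap slows one fragment, since fluorescence counts flapped and mature products together.

Percent inhibition is 100 × (complete − compound well) / (complete − floor). If the pilot shows suppression, she should first try vehicle-treated wells lacking only EXO1 as that floor, and reserve a column for them on every plate.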